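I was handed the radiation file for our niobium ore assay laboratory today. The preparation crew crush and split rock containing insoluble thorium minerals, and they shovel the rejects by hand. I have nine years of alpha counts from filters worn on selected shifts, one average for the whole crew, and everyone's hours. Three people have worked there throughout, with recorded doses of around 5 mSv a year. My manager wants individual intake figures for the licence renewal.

I could multiply the average by the hours, but that might be severalfold low, and nothing in this file would tell me. Those three need an independent measurement.

First I'll fix the air figures for everyone. I'll measure the activity median aerodynamic diameter and choose a sampler validated for it, since some heads miss half or more at 10 µm and above. I'll weigh filters to get loading L in mg/cm². The percentage of alpha counts lost is about 30.3L − 4.90L² + 0.283L³, so I'll divide by the fraction remaining.

I'll use arithmetic means, review the grouping if its geometric standard deviation reaches 2.5, and sample the most exposed repeatedly. Thorium-232 intake is alpha concentration × hours × breathing rate ÷ 6, assuming equilibrium. Shovelling calls for 1.7 m³/h, and light work for 1.2.

Next comes the important part, bioassay. Will I see anything? Several years at 1 Bq/day gives roughly 0.2 mBq/day in urine and 20 Bq in the lungs. ICP-MS detects 0.002–0.01 mBq/day, while lung counting or exhaled thoron needs about 10–30 Bq. The signal must also clear dietary background, so I need unexposed controls.

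I'll collect several 24-hour urines each, because one is uncertain by a factor of about 1.6. With current ICRP models, I'll predict excretion and lung retention for 1 Bq/day over nine years, assuming Type S, nose breathing and our particle size. The background-corrected measurement divided by its prediction gives Bq/day, which I'll compare with the nine-year air estimate.

Then I'll vary the assumptions. Particle size and mouth breathing can shift intake two- to threefold while hardly moving dose. Slower dissolution raises urine-based dose sharply but barely affects lung-based intake, so I want both measurements.

If disagreement persists, I'll investigate sampling, grouping and respirators, then reassess individually. Uncredited respirator use can't explain higher bioassay results. Whether corrected sampling closes such gaps is untested, so my comparison must show that. I won't borrow a multiplier, and low-dose staff stay on corrected air sampling.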